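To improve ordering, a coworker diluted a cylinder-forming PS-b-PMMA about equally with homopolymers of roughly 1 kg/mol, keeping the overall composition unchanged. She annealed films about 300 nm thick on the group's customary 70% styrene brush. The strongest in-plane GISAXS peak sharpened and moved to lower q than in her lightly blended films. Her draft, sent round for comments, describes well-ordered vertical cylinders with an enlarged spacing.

Treat these cylinders as horizontal until a cross section shows otherwise. The brush aligns neat cylinders vertically, but abundant short chains probably enrich at the substrate and shift the balance toward lying cylinders and, in PMMA-rich blends, mostly standing lamellae. Follow the primary peak q* from the lightly blended films. If the strongest reflection sits near (√3/2)q*, reorientation alone explains an apparent spacing increase of about 15%. This expectation has limited evidence behind it, so image the full thickness before revising the draft.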